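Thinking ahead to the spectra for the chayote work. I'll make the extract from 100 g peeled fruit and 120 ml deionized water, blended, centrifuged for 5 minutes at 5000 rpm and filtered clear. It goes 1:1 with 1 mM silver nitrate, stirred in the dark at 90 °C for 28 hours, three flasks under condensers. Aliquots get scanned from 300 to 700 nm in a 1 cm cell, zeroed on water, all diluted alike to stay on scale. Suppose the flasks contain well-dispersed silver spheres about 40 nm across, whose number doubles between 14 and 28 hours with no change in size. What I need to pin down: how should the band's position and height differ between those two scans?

Silver spheres absorb and scatter light through a surface plasmon resonance. Its wavelength depends on particle size, shape and the surrounding medium, while its height follows particle concentration by the Beer–Lambert law. Well-dispersed particles are too far apart to couple, so adding more of the same size only scales the band.

Zeroing on water leaves the extract's own absorbance in both scans, and it may brown at 90 °C. Could that hide the change? The mixture contains 0.5 mM silver, which would give an undiluted peak absorbance of roughly 7 if fully converted to these spheres, so even partial conversion gives a strong band. Clarified extract of pale, peeled chayote should contribute mainly a UV tail, small beside that band near its maximum. It could nudge the raw ratio but should not change the picture.

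The maximum should therefore stay in the same place, at roughly 410–425 nm, with essentially the same width. At equal dilution, the band at 28 hours should stand about twice as high above the background as at 14 hours.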